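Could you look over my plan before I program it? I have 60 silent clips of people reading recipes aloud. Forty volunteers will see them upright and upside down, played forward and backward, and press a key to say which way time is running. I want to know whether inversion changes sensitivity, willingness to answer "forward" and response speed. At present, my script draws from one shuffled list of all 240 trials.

Split that list into an upright block and an inverted block, with a break between them, and give twenty volunteers each order. In a single shuffle, an upright face looks normal and may invite "forward", while switching orientation may especially slow inverted trials. Your script could thus create two of the effects you want to measure. With blocking, expect those differences to shrink or vanish and the upright sensitivity advantage to remain.

Shuffle 60 forward and 60 backward trials within each block, using the same clips. Note which contain blinks, since these make direction easier to see, and accept answers only after playback.

For each person and orientation, let H and F be the proportions of "forward" answers to forward and backward clips. With z as the inverse cumulative normal, calculate sensitivity d′ = z(H) − z(F) and criterion c = −[z(H) + z(F)]/2. Compare these and log reaction times across orientations, checking for dependence on block order. Test each c against zero too, as negative values indicate a "forward" preference.

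The evidence is limited, so small effects may survive blocking.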